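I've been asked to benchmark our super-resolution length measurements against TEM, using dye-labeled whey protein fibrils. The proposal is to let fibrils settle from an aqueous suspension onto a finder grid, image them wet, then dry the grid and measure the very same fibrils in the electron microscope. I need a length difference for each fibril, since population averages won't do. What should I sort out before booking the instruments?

Above all, I need to be sure I'm measuring one fibril twice. A wrong pairing would look like an optical sizing error. GFP-labeled bacterial cellulose nanocrystals applied from water change position and tend to clump on drying, probably because they are only loosely attached. Drying them beforehand costs much of their fluorescence, so I can't assume that reversing the order is safe. Depositing them in 1% gelatin makes matching possible, but I have to find out whether my fibrils need it or benefit from it.

I'll mix dilute fibrils with an equal mass of 2% gelatin, and make a second tube with plain diluent in place of gelatin. Both get 15 minutes at 45 °C, so heating can't account for a difference. Once they're at room temperature, I'll put 5 µL of each on identical finder grids, wait 2 minutes and blot. I'll map about 20 fibrils per grid, away from the bars, then dry and count those still in place and separate by TEM.

Length measurements also require visible ends. I'll run the benchmark in gelatin if it recovers more fibrils and leaves their tips clear.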